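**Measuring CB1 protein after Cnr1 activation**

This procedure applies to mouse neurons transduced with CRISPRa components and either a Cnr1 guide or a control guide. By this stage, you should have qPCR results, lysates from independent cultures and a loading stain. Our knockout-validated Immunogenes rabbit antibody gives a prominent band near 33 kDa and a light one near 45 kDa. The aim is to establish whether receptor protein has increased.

1. **Designate ~45 kDa as the primary readout beforehand.** Expect it to rise roughly two- to fivefold while ~33 kDa stays flat. Disappearing in a knockout does not mean a band grows with extra transcription.
2. **Find each band's linear range by diluting lysate.** Use separate exposures if necessary, since saturation can mimic a constant signal.
3. **Quantify the bands separately, and report both.** Divide each loading-normalized signal by that band's control mean. The prominent band alone suggests failure. The sum changes by only 1 + f(F − 1), where f is the responsive band's share of control signal and F is its fold change. Quadrupling a 10% share gives just 1.3-fold.
4. **Compare with mRNA for direction only.** The increases need not be proportional.
5. **Verify with a second antibody or functional assay.** Evidence for this pattern is limited and other labs' findings are mixed, so it needs checking in our cultures.
6. **Label bands by apparent mass.** Their identities are unresolved, so calling the lower one immature or nonspecific is unjustified.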